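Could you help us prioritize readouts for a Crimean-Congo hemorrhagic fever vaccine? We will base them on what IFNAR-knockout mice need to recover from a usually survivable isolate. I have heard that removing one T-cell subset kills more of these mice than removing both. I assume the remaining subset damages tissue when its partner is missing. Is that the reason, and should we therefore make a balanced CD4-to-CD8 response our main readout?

The effect occurs with at least one isolate, but your explanation has not been demonstrated. Singly depleted mice might instead die from virus growing later or in other organs, although that alone would not explain why double depletion is less deadly. Neither idea justifies ranking vaccines by subset balance.

Laboratories do not all see the same pattern, so establish yours first. Run isotype, anti-CD4, anti-CD8 and combined groups, matched for sex, cohort and total antibody. Verify depletion in liver on day 8. Follow survival and daily weight, and measure liver and spleen viral RNA in survivors around day 21. Doubly depleted mice lose more weight and retain more RNA, which survival alone would miss.

If a single depletion is deadlier than the combination, replicate it and assess each subset against isotype. If not, use the single groups to look for dominance or compensation. Natural recovery only nominates readouts, which then need testing in vaccinated animals.

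For now, measure CD4 and CD8 responses separately alongside antibody, and leave the ratio out of your ranking criteria.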